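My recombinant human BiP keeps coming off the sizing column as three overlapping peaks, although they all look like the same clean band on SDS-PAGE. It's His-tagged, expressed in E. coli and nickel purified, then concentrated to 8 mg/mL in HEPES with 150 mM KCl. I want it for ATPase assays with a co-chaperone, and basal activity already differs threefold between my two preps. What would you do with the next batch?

Those peaks are most likely BiP monomer, dimer and larger oligomers, which are normal at high concentration without ATP. The variable activity more likely reflects bound peptides or contaminating E. coli ATPases, including DnaK, which runs close to BiP. For the next batch:

1. Wash the nickel resin with 0.5 to 1 M salt and 20 to 30 mM imidazole, then with 10 to 20 column volumes of your KCl buffer containing 5 mM ATP and 10 mM MgCl2. Include a 20-minute soak to release clients and DnaK.
2. Follow with anion exchange to remove remaining contaminants.
3. Load the sizing column at 1 to 2 mg/mL in your buffer plus 5 mM MgCl2, pool the monomer consistently, and snap freeze single-use aliquots without reconcentrating. Check A260/A280 for residual nucleotide.
4. Measure initial rates with 1 to 2 µM BiP and 1 mM ATP, including ATP-only and co-chaperone-only blanks. Basal turnover much above one per minute suggests contamination.

Beforehand, rerun some diluted existing protein with 1 mM MgATP in the sample and buffer, following fractions by gel. A shift toward monomer confirms reversible oligomers, while persistent void material is aggregate to discard. If activity still varies, purify the hydrolysis-defective T229A mutant identically to estimate the contaminating background.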